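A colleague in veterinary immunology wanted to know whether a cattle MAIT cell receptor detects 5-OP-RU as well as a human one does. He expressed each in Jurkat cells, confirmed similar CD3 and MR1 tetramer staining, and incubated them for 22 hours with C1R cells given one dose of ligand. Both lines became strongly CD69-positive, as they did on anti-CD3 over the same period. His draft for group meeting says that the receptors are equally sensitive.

The experiment shows that both receptors respond, but the incubation was too long to establish equal sensitivity. Once the faster line reaches its CD69 ceiling, the slower has the rest of the night to close the distance. A difference of around tenfold in early ligand requirement could go unseen.

The essential correction is to rerun the assay and stop it at about 4 hours. He should shorten the anti-CD3 control to match, since his present control could equally have concealed a generally slow line. Four hours is a provisional choice for these receptors, so he should sample at 2, 4, 6 and 20 hours and use a point where the stronger response is clear but unfinished.

He should also titrate 5-OP-RU from 0.0001 to 1 nM and examine CD69 intensity alongside percentage positive in live, CD20-negative cells. Dividing the weaker line's required dose by the stronger line's, at equal response, gives the gap. If they still tie, an earlier sample or CD3ζ phosphorylation should precede any claim of equivalence.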